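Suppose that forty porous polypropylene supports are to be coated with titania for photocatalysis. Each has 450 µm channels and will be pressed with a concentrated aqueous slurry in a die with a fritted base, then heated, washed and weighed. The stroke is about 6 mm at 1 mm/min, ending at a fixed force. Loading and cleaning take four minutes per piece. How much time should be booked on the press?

The arithmetic gives ten minutes each, or nearly seven hours. However, it includes six minutes in which each charge of suspension is compressed over a drain. Under such conditions two processes run together: the mixture flows into the openings, and it loses the liquid that allows it to flow. A slow stroke can let the second finish first.

Here the frit may draw off water while the titania is still outside the channels. The booking would then yield forty thinly coated supports, whose weak activity might be blamed on the catalyst. Calcium carbonate slurry infiltrates PLA poorly at 1–5 mm/min, probably through such dewatering, and uptake improves until about 100 mm/min. Whether titania behaves alike has to be tested.

The schedule therefore needs two sessions, because reaching the set force does not establish that the speed is adequate. In the first, of about two hours, press three spares each at 1, 20, 100, 200 and 400 mm/min, adjusting the stop trigger to keep the true peak force equal. Heat, wash and dry them identically, compare mass gains, and inspect cut sections. Book production only after finding where the gain levels off. If that is at 100–200 mm/min, each stroke lasts under four seconds, and about three hours will suffice to press all forty at that speed, straight to the target force.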